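Reading quickly, I'd have taken the weight of a seaweed extract's calcium precipitate as its alginate yield. But calcium brings down other material too, and after mild extraction alginate may be a small part of the pellet.

Likewise, dye coupled to a preparation of virus-like particles can sit almost entirely on cell-derived vesicles purified along with them, so bulk fluorescence exaggerates particle labelling. Both measurements credit one ingredient with what several supply.

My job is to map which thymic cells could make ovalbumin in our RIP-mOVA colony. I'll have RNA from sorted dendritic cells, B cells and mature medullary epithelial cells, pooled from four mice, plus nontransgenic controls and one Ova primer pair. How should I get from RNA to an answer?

Random-primed cDNA would be my mixed pellet. Sense RNA is the alginate, and any antisense RNA, like the vesicles, adds indistinguishable signal. I could list too many cell types as producers.

That may be why ordinary qPCR finds Ova across RIP-mOVA antigen-presenting subsets, including dendritic cells, but only in mature medullary epithelium in RIP-OVAhi. Their shared promoter evidently guarantees nothing, so I need this line's pattern, strand by strand.

I'll reverse transcribe separately with the reverse primer for sense, the forward primer for antisense, and no primer for background. Using standard curves, I'll report sense copies and their share of the total in each population, then check by in situ hybridization.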